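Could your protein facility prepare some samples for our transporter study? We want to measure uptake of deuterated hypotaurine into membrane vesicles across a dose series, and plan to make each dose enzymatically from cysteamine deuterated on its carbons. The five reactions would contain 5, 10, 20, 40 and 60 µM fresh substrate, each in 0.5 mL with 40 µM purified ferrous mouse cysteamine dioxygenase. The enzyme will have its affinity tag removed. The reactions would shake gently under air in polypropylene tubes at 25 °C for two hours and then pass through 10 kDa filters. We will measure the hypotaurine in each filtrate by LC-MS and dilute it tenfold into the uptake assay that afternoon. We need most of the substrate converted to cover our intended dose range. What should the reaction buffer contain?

The obvious choice is a plain, near-neutral buffer, since cysteamine dioxygenase needs only its ferrous iron, substrate and oxygen. Air-saturated buffer holds about 250 µM oxygen, comfortably above the 60 µM needed for the highest dose.

Weak substrate binding could limit conversion, because these doses lie far below the enzyme's millimolar Km. However, enzyme is plentiful. Even assuming a modest catalytic efficiency of 20 per molar per second, two hours gives 20 × 0.000040 × 7,200 ≈ 5.8 reaction time constants, enough for nearly complete conversion if activity persists.

That much protein could retain product on the filter, but hypotaurine is unlikely to bind tightly, and LC-MS of the filtrate measures the dose actually delivered. Deuteration should matter little because oxidation occurs at sulfur, and tag removal eliminates a competing metal-binding site.

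The more credible risk is that scarce cysteamine oxidizes to cystamine or forms disulfides with the protein. Fresh substrate does not prevent this during shaking. Supplementary iron could accelerate that loss, and iron with ascorbate could generate oxidants that convert hypotaurine to taurine. With already ferrous enzyme needing at most 60/40 = 1.5 turnovers, neither supplement is justified. EDTA could strip the active site, while DTT or mercaptoethanol could compete for its iron. A little TCEP should keep the substrate reduced with less interference.

Finally, small solutes will pass through the filter into the uptake assay. Sodium or potassium could alter the driving gradients, so the buffer should be dilute and identical across doses.

Use 20 mM HEPES, adjusted to pH 7.5 with KOH, containing 50 mM KCl and 0.2 mM fresh, neutralized TCEP, with no added iron, ascorbate or chelator. Conversion of most of the substrate is likely, though it depends on this preparation's active fraction. Check the 5 and 60 µM reactions by LC-MS beforehand, and use a substrate-free reaction filtrate to confirm that carryover does not disturb uptake.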